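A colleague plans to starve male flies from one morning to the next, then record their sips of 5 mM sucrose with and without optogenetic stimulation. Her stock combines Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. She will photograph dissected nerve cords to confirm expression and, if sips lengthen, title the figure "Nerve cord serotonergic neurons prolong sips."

She should put the brain cells into her claim, because this stock also labels a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells resemble sugar-responsive neurons in location, though whether they affect sipping is unknown.

Photographs of cords would miss both groups. She should image the effector's tag in several experimental brains too, matching settings with full-driver flies and siblings lacking the effector. Pending separate behavioral tests of the groups, her title should read "Joint activation of nerve cord, SEL and PLP neurons prolongs sips."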